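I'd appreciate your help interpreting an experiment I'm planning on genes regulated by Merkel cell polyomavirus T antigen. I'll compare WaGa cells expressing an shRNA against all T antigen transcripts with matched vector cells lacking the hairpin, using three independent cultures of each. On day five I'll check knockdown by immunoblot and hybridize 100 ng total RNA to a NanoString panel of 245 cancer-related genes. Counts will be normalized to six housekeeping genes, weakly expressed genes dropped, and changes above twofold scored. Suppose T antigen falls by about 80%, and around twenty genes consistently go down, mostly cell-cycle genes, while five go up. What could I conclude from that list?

My first question is whether the hairpin could produce this list by silencing something else, since an empty vector doesn't control for that. To overturn the reading, off-target effects would have to drive most of a coordinated cell-cycle response. Yet WaGa cells depend on T antigen, and large T restrains RB1, so an 80% knockdown should itself shut down E2F-driven genes. I think off-target silencing could explain a stray entry, but is unlikely to explain the pattern.

I also wonder about timing. By day five the cells will probably be arresting, so many changes could follow from leaving the cycle. That still makes them dependent on T antigen, although it prevents me from calling them direct targets.

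I would conclude that T antigen expression sustains a proliferative gene programme in WaGa cells, consistent with RB1 inactivation, and treat the five rising genes as candidates for direct or indirect repression. The hairpin removes both large and small T, so the list cannot separate their contributions, and a cancer panel favours cell-cycle hits. Before building on any individual gene, I'd confirm it by rescue with shRNA-resistant T antigen.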